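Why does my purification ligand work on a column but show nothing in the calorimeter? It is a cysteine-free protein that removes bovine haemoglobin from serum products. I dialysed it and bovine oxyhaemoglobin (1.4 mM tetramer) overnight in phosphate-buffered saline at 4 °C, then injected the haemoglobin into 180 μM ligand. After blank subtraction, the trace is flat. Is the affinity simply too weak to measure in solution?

You can't tell yet. Millimolar oxyhaemoglobin can lose binding during a night without reductant, even when cold, probably through oxidative damage. Dialyse fresh proteins with fresh 1 mM β-mercaptoethanol (70 μL per litre), repeat, and subtract a haemoglobin-into-dialysate blank. Your old samples may be beyond rescue. Alternatively, gel-filter fresh proteins into one buffer and promptly titrate 600–800 μM ligand into 20–40 μM haemoglobin, with its own blank. Evidence for this effect is limited, but a curve from either repeat would point to handling as your problem.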